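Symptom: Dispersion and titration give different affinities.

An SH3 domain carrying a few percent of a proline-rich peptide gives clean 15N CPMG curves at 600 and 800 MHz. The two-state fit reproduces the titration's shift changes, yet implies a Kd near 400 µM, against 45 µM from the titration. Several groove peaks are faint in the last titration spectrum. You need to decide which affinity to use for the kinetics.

Use the titration Kd. Peaks that stay faint near saturation suggest exchange among bound conformations, which raises the bound R2. A fit assuming equal R2 values compensates by shrinking the bound population, pB, and can inflate Kd tenfold while getting the shifts right.

Fix pB = [S − √(S² − 4PL)]/(2P), where P and L are total site and peptide concentrations and S = P + L + Kd. Refit both fields with the Bloch-McConnell equations, floating free and bound R2 separately. Evidence for this effect is limited, so confirm that large bound R2 values coincide with the faint peaks.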